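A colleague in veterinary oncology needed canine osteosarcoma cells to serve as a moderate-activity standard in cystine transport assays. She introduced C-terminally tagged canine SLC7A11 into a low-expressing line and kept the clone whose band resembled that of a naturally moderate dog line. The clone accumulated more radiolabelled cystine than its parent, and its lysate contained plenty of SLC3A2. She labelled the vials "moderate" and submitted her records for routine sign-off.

The label is premature, because transport was never compared with the natural line. At the same band intensity, engineered cells tend to import less cystine, even when expression is modest. SLC7A11 needs SLC3A2 to get to the plasma membrane, and the added copies probably compete for it with other amino acid transporters. A strong SLC3A2 band does not show how much is available. Likewise, a gain over the parent shows only that some added protein functions.

She should finish the work as follows.

1. Recover or generate clones across a range of expression, including several with bands clearly darker than the natural line's.
2. Seed them in 12-well plates alongside the parent and the natural line. Keep cultures unstressed, as peroxide increases uptake and loss of intracellular glutamate reduces it.
3. Supply 5 µM cystine with 0.04 µCi of [14C]cystine per well, for a period shown by a time course to be linear. Include erastin or knockout controls.
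4. Calculate fold uptake as background-corrected counts per cell divided by the corresponding parental value. Moderate activity is roughly two- to fivefold, but her own dog line sets the target.
5. Give the "moderate" label to the clone that meets that target. This is the decisive step, and she should expect the right clone to look overexpressed.
6. Divide uptake per unit of total protein by normalised band intensity for both clone and reference. The ratio of these values estimates the clone's relative efficiency.
7. Compare their responses to hydrogen peroxide. Glucose withdrawal is less informative, since both moderate and high activity confer sensitivity.

The expected deficit rests on a handful of tagged lines, and may differ in dog cells, so she should borrow no correction factor. The tag or cell background could also contribute. If the cause matters, she can measure surface SLC7A11 and test whether extra SLC3A2 restores efficiency.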